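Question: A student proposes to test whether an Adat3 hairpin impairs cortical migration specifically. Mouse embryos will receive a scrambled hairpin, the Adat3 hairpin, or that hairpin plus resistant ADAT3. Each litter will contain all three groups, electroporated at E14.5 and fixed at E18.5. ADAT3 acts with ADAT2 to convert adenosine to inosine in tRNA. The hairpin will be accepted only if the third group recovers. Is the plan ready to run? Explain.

Model answer: Differences in developmental age between litters might seem a threat, but every litter contributes to every group.

The weak point is the assumption that returning one component will restore a machine built from two. An introduced protein can only help if it assembles, and one that is unstable by itself may be wasted when its counterpart is in limited supply.

In this plan, the plasmid makes ADAT3 while ADAT2 stays dependent on the neuron's own production. Unpartnered ADAT3 is prone to aggregation in vitro, so imbalance is the probable, though unconfirmed, reason why it fails to rescue in cortex. The third group will resemble the second even if the hairpin is perfectly specific, and the student's rule will discard a true finding.

The plan therefore needs changing. Leaving a partner untargeted does not guarantee that it can support a rescue, and failure with one subunit is not proof of off-target activity. The student should add knockdown with resistant ADAT3 plus ADAT2, and knockdown with ADAT2 alone, balancing the other mixes with empty vector. Both subunits need promoters active in the same cells at the same time. ADAT2 and the pair should also be expressed without knockdown, and ADAT3 should be titrated in the presence of ADAT2. The revised rule is to accept specificity if the pair restores positioning when neither subunit does, with a similar defect after Adat2 knockdown as confirmation.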